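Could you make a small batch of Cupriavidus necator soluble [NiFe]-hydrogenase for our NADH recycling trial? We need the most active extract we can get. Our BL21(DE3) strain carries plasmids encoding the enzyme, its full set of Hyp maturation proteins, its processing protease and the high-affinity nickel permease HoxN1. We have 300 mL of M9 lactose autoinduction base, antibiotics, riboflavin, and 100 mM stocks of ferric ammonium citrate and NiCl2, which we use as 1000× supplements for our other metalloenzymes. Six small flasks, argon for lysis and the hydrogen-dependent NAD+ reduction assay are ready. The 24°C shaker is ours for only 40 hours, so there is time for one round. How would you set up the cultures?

Using both stocks at 1000× would give 100 µM iron and 100 µM nickel, so let me think about where each ends up in this strain.

The iron arrives bound to citrate, and the cells regulate its uptake. The enzyme needs plenty for its iron-sulfur clusters, so I see no reason to cut it. Riboflavin supports the flavin supply. Oxygen would worry me with many hydrogenases, but this one is known to tolerate it and mature aerobically, so ordinary shaking should do.

Nickel meets a different situation. M9 lacks the amino acids and peptides that bind it in rich broth, leaving more available. It then reaches HoxN1, a permease built to scavenge traces, here expressed from a plasmid. Once inside, what the Hyp proteins can't use is free to displace iron and zinc from other proteins and disturb iron-sulfur metabolism. How much do we actually need? Even 100 mg of enzyme per litre, at roughly 200 kDa per active site, holds only 0.5 µM nickel. The usual supplement is two hundred times that.

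So the routine dose risks poisoning the cells just as induction brings up the permease, and we could get respectable early growth but poor enzyme. HoxN1 is a low-capacity carrier and E. coli can export nickel, so that isn't certain, and results on whether high nickel lowers hydrogenase activity differ between labs. Omitting nickel risks empty active sites instead. I'd expect the best activity around one to a few micromolar, but I'm not sure enough to stake our only round on one dose.

I'd set up six 50 mL cultures from one starter, all with antibiotics, riboflavin and 100 µM ferric ammonium citrate, and give them 0.3, 1, 3, 10, 30 and 100 µM NiCl2, diluting the stock for the low doses. Grow them together at 24°C for about 36 to 38 hours, lyse each separately and cold under argon, and measure hydrogen-dependent NAD+ reduction per milligram of protein. Your trial gets the most active extract, pooled with a neighbour only if their activities match.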